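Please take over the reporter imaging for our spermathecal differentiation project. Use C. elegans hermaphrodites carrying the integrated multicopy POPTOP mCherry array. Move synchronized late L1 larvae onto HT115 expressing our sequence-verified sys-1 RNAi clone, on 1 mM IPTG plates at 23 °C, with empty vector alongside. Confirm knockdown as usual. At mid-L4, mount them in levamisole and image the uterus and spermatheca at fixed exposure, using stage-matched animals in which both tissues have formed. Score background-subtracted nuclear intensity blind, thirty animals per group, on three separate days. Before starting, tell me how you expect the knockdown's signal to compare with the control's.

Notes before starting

POPTOP reports transcription from TCF sites, where POP-1 needs SYS-1 as its coactivator. Less SYS-1 should therefore mean less mCherry in cells using that pathway. Before predicting that, I need to consider whether anything between the feeding plate and the nuclear intensity could erase or reverse the difference.

Losing sys-1 early disrupts the asymmetric divisions of Z1 and Z4, so I could end up comparing different tissues, or selecting only animals that escaped RNAi. But feeding starts in late L1 and takes hours to act, by which time those divisions should be over. Later fate changes remain possible, and requiring both tissues may exclude the most affected worms. That would shrink the difference without reversing it, and knockdown is being confirmed anyway.

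The multicopy array also deserves thought. Feeding RNAi can silence repetitive transgenes through shared plasmid sequence, dimming them regardless of the target. Here the empty vector supplies the same backbone, bacteria and induction at the same temperature, so that effect should be broadly shared. I have no particular reason to expect the verified sys-1 insert to silence the array directly.

Then there is whether brightness follows transcription closely enough. mCherry is stable, so protein made before knockdown will linger. However, these tissues arise through several rounds of division and considerable growth after L1, which should dilute the early protein, and roughly a day of feeding precedes imaging. Basal promoter activity will leave a floor. Could SYS-1 be in such excess that partial depletion does nothing? That seems unlikely, because its abundance relative to POP-1 is what normally limits activation. Fixed exposure and blind scoring across three days should reveal a moderate shift.

I will tell them to expect lower nuclear mCherry in the knockdown than in the empty vector control, in both uterus and spermatheca, with residual signal and overlap between animals. I am reasonably sure of the direction, much less so of the size, and will run the protocol as written.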